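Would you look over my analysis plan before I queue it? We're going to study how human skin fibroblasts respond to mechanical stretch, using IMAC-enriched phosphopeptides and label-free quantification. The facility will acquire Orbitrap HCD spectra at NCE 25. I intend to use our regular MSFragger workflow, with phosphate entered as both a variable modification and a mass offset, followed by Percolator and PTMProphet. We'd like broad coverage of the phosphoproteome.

Your plan suits these data. What you describe is a hybrid search, which allows for phosphate that remains on the fragments and phosphate that is lost from them.

The time to change it is when human phosphopeptides are fragmented by Orbitrap HCD at NCE 35–37. Much of the phosphate comes away at those energies, and searching it only as labile offsets produces more spectrum matches. That advantage depends on collision energy. Your samples are label-free and will be fragmented at NCE 25, where hybrid and fully labile searches perform about equally, and hybrid does modestly better than using a variable modification alone. You would gain nothing by rebuilding the workflow.

Keep phosphate on S, T and Y in both the variable modification and offset settings, with labile mode enabled and up to three phosphates in total. Validate with Percolator, filter to 1% FDR, and let PTMProphet assign the sites as you normally do. Go ahead and queue the full set, then compare the stretched and unstretched cells.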